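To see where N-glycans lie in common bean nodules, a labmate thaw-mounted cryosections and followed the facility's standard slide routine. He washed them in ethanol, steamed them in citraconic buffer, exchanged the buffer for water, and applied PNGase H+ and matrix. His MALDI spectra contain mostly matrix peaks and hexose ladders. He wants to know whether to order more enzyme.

Unfixed plant cryosections are the warning sign, since they can yield no N-glycans, possibly because glycoproteins wash away. More enzyme would not replace those. He should put intact nodules in 10% formalin for 24 hours, embed them in paraffin and cut new sections. After dewaxing, rehydration and acidic steaming, he should desiccate the slides unrinsed, because his water exchange works against an enzyme that prefers pH 2.6. Reports are sparse and vary between labs, so he should confirm that one fixed section gives xylosylated and fucosylated glycans before repeating everything.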